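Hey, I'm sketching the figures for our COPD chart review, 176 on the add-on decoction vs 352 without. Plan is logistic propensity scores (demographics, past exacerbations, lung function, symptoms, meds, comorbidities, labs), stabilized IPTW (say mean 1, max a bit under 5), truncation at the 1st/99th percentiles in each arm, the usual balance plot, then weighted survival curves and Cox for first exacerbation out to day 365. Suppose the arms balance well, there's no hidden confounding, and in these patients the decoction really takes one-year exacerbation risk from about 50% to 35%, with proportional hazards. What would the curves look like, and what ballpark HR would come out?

Consider a patient entering follow-up stable, with treatment status set at day zero. Each day brings a small chance of exacerbation, and on the decoction that chance is multiplied by a constant factor. After a year, the chance of remaining event-free is 0.65 with treatment and 0.50 without. Under proportional hazards, the factor is ln(0.65)/ln(0.50), or about 0.62.

Weighting changes only how much that patient counts. Could an unusual patient dominate, or could truncation undo the adjustment? Either would require a heavy tail of weights. Here the largest is under 5, at most about 3% of the smaller arm, so that patient's exacerbation would make one visible step. Truncation touches only about two treated patients and four comparators at each tail, and trims already moderate weights. With good balance after truncation, the cutoff should barely move the estimate.

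The weighted event-free curves should therefore start together at 1 and separate gradually, with the decoction curve above, ending near 0.65 and 0.50 at day 365. If the hazard is fairly steady, they will pass roughly 0.81 and 0.71 at six months. The treated curve will have coarser steps and will not reach its median, while the comparator median will fall near one year. The hazard ratio should be about 0.6, a little below the risk ratio of 0.70. With around 240 events and some precision lost to weighting, a rough 95% interval is 0.45 to 0.85.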